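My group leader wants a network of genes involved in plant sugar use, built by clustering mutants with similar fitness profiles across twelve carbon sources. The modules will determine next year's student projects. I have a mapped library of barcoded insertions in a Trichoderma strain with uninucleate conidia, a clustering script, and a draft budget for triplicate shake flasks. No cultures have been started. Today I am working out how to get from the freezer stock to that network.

The first thing is to move the screen onto agar and count barcodes in newly made conidia. Scores from submerged mycelium may correlate at just 0.1 between replicates, and my script would readily turn that noise into modules. Plates should bring me closer to 0.6. The suspected explanation is that hyphae preserve accidental head starts, whereas spores separate nuclei into units that mix.

1. I'll revive the stock on rich agar containing amino acids, nucleobases and vitamins, and gather fresh conidia.
2. One portion becomes the starting reference. The remainder goes onto triplicate minimal plates with 1% of each carbon source, alongside 1% glucose controls.
3. When new conidia mature, probably around 84 hours at 28 °C, I'll harvest and mix each replicate, extract DNA and sequence the barcodes.
4. I'll retain insertions in the central 90% of coding regions, requiring three reads per barcode and twenty per gene, summed over the samples being compared.
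5. Gene fitness will be the mean across barcodes of log2(final relative abundance / reference relative abundance).
6. A sugar-specific defect needs fitness below −1.5 and fitness divided by estimated standard error below −3, against both the start and glucose.

The glucose comparison matters especially here, since general sporulation mutants would otherwise form a convincing module unrelated to sugar use. Any carbon source that prevents sporulation has to stay out of this assay.

The case for plates rests on one sparse library, and timing or reference preparation could explain part of the advantage. Shared references and sporulation effects can also inflate correlations. I'll therefore pilot one sugar, examining both replicate agreement and loss of known pathway mutants.

I should warn my group leader that a sparse library may leave most genes unscored. Before a module becomes anyone's project, its key genes need support from several insertions and confirmation in individual mutants.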